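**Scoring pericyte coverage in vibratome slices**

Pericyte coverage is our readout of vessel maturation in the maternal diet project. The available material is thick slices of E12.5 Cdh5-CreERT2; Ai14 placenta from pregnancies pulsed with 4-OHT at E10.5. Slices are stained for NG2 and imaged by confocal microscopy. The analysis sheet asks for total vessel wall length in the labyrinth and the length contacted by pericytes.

1. Define walls by CD34, because tdTomato also borders maternal blood and would make coverage look too low. It marks sinusoidal trophoblast giant cells and syncytiotrophoblast I alongside fetal endothelium and roughly 70% of blood progenitors.
2. Verify this on spare slices, since the evidence is limited. Expect red MCT1-positive layer I and unlabeled MCT4-positive layer II. Stain both, because checking only MCT4 misses the labeled trophoblast.
3. Divide pericyte-contacted CD34 wall length by total CD34 wall length, so that only fetal vessels enter the denominator.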